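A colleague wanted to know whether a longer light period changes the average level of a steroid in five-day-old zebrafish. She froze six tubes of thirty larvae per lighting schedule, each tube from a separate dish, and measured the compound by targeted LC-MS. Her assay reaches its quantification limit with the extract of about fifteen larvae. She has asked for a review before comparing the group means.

Pooling is customary, and its weakness is that it blends different phenotypes, sometimes without improving detection. That matters in untargeted profiling on a sensitive Q-TOF, where one scored larva can give as many filtered features as ten. Her assay, however, needs about fifteen animals to quantify anything, and she wants an average. Her pools are appropriate. She should compare the schedules as planned, counting each tube as one replicate. Laboratories differ on how little tissue suffices, so she should make the routine check that every tube exceeds her quantification limit.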